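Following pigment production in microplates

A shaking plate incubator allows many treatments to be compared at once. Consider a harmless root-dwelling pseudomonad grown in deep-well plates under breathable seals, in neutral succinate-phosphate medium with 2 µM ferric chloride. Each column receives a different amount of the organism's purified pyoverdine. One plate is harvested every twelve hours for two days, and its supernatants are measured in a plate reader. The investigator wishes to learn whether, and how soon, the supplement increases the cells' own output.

The choice of iron salt can decide the direction of the answer. With ferric chloride, untreated wells become iron-limited and produce pyoverdine heavily. The supplement improves their iron supply, so an inducer can resemble an inhibitor. Fresh ferrous sulfate at the same concentration can maintain repression through two days of aeration, with no chelator, even though Fe(II) oxidizes in air. Set up the plates as follows.

1. Make iron-free, phosphate-buffered medium with 4 g/L succinic acid at pH 7, using acid-washed glassware.
2. Dispense it and add pyoverdine at 0, 1, 3 and 10 µM. It must precede the iron so that it can bind the metal before precipitation.
3. Dissolve 27.8 mg of FeSO₄·7H₂O in 100 mL of water, pass it through a 0.2 µm filter, and immediately add 2 µL per mL of medium, giving 2 µM. Keep matching ferric chloride wells.
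4. Inoculate lightly and shake at room temperature, harvesting through 48 hours.
5. Read cleared supernatants at 400 nm against medium. Net synthesis in µM equals absorbance/(0.019 × path length in cm), minus the dose. Determine the path length for your well volume.
6. Verify that unsupplemented ferrous wells grow while making almost no pigment. If they produce it, titrate iron to the lowest level that represses them.
7. Include unsupplemented wells with 1 µM Fe(II), the amount left unbound by the 1 µM dose. If these stay repressed, induction at that dose argues against simple sequestration.
8. Where possible, control for iron delivery with a foreign pyoverdine shown to support a mutant lacking the strain's own pyoverdine receptor. An unusable one would induce synthesis by starvation.

The evidence for the salt difference comes from endpoints in one strain and medium, so step 6 is essential in plates. Repression does not show that the iron remains ferrous, and induction is consistent with receptor-mediated feedback without proving it.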